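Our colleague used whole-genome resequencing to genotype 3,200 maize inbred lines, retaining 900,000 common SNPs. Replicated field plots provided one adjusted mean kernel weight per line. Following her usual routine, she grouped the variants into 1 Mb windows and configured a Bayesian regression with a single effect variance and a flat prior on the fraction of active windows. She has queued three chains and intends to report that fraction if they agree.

Agreement would not validate this analysis. Sequence variants, like dense array markers, can so outnumber records that every chain activates nearly all windows. Switching to individual window variances would leave the fraction close to wherever it began.

She should keep the single variance, estimate the fraction from roughly 50,000 regularly spaced variants, and supply its posterior mean as a constant in the complete sequence analysis. Evidence for this remedy is slim, so she should test it on phenotypes simulated from her lines, thinning further if it misses the known fraction.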